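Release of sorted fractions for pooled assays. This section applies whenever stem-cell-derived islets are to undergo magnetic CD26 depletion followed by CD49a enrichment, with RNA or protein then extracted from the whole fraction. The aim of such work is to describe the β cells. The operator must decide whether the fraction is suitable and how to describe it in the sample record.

The customary purity stain combines insulin with glucagon or SLC18A1, and neither combination identifies δ cells. For one human embryonic line and differentiation protocol, these separate, insulin-negative cells are retained and can supply about a sixth of the fraction. Findings vary among laboratories, which makes a local check necessary.

1. Label input and captured cells for insulin and somatostatin, and counterstain the nuclei. Somatostatin exposes the carryover, while the input shows whether δ cells were there initially.
2. Omit primary antibodies from one control to reveal nonspecific signal.
3. Tally somatostatin-only cells over several hundred nuclei under the microscope. Resolve aggregates carefully, since a δ–β doublet can mimic coexpression.
4. Validate the stain if both samples lack somatostatin, since failed staining would look the same.
5. Repeat the check after any change of line or protocol, because the earlier result may no longer apply.
6. Retain the customary panel if δ cells are plain in the input but scarce after capture. Where they could affect the assay, release the sample as "β-enriched," state their share, and require co-staining of key proteins with both hormones.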